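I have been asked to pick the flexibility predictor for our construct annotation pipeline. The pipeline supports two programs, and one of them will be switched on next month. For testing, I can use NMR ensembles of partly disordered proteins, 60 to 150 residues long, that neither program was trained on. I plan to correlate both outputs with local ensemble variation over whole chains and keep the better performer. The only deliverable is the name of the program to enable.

Correlations with NMR variation make me pause, because they can be oversold. When someone offers one as proof of an advance in predicting flexibility, they need to beat the ordering of predicted secondary structure as coil > strand > helix. Several established disorder and B-factor tools don't significantly exceed it on proteins like these.

But I am only choosing between two programs on the same proteins. If they score A and B on a protein and the rule scores R, their margins over the rule differ by (A − R) − (B − R), which is A − B. The baseline cancels for every protein, so it cannot alter my paired comparison. Plain correlations will do.

I'll start by fixing the protein list and running both programs on identical sequences. I'll check that residue numbering matches the ensembles, and that larger values mean more flexible in both outputs, reversing the sign if one reports rigidity.

For the reference profile, I'll move a 10-residue window along each chain, fit the conformers afresh at each position, and average the window RMSDs for each residue.

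I'll then calculate each program's Spearman correlation with that profile, one protein at a time and on exactly the same residues. Keeping the pairs together matters most, since some proteins will be hard for both programs and I don't want that scatter hiding a consistent difference.

Finally, I'll take A − B for each protein and work out the median, its confidence interval and a Wilcoxon signed-rank test.

If one program is clearly ahead, that is the name I send. If the interval is too wide to be useful, I'll add whatever suitable ensembles are available. If it sits tightly around zero, I'll enable whichever program is faster and easier to maintain.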